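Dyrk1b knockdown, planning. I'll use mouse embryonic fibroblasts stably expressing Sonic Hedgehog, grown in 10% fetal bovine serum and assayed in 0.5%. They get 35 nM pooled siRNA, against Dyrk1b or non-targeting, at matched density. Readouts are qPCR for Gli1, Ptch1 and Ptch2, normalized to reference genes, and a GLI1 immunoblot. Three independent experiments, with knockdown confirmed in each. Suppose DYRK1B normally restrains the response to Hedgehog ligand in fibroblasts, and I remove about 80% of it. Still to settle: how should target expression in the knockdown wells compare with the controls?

Let's draw the cells making their own Sonic Hedgehog, with low serum encouraging cilia and a steady response. DYRK1B is a brake on that response, and we remove most of it. Both arms share the cell line, lipid, siRNA dose and serum change, so we need to look for anything those shared conditions wouldn't cancel.

The first candidate is cell state. DYRK1B helps cells stay quiescent, so wells matched at plating could differ in cycling, density and ciliation at harvest. Fewer cilia would weaken signaling and oppose the expected rise. To reverse it, however, we'd need a substantial share of cells to keep cycling or die, and dense fibroblasts in 0.5% serum have strong reasons to arrest even with less DYRK1B. We should compare confluence at harvest, but I'd expect a small effect.

Next comes the denominator. Normalization cancels RNA input, but it wouldn't cancel a knockdown effect on the reference genes themselves. To mimic or erase a doubling, those genes would have to shift about twofold together. That is unlikely, and we can see it in their raw Ct values at equal input, with the immunoblot as a separate check.

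Finally, could constant ligand have pushed the controls to a ceiling? Even if Smoothened is strongly active, output still depends on intracellular regulators and Patched feedback. Saturation might compress the difference, but nothing here suggests it would abolish it.

We should therefore expect higher Gli1, Ptch1 and Ptch2 mRNA in the knockdown wells than in the non-targeting controls, along with a stronger GLI1 band. Gli1 will probably show the change most clearly. Around twofold is a reasonable rough guess, although 80% knockdown doesn't translate into any fixed fold increase. The comparison is sound as planned.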